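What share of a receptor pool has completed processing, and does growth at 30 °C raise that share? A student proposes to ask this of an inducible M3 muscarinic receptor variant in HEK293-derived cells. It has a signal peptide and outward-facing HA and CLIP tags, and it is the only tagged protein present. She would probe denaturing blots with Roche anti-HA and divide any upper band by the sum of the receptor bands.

Let M and I be the amounts of mature and immature receptor. Their band signals are aM and bI, where a and b are detection efficiencies. The measured share is therefore aM / (aM + bI), which equals the true share when a equals b.

For this receptor in HEK293-derived cells, Roche anti-HA has an a of roughly zero. The calculated share collapses even though the mature, N-glycosylated form predominates.

She should use NEB's anti-SNAP antiserum, which recognizes CLIP and reveals both the mature band near 110 kDa and the faster band. She should count only bands absent from non-expressing cells and check both for linearity with serial dilutions. If they pass, the first index to try is mature / (mature + immature), after background subtraction.

A classmate asks, "What makes a vanish, and would the answer change her plan?"

The cause is unknown. Sugars might obstruct the antibody, or maturation might remove or alter the tag. The antiserum detects both forms in any case, so she should compare the temperatures with it.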